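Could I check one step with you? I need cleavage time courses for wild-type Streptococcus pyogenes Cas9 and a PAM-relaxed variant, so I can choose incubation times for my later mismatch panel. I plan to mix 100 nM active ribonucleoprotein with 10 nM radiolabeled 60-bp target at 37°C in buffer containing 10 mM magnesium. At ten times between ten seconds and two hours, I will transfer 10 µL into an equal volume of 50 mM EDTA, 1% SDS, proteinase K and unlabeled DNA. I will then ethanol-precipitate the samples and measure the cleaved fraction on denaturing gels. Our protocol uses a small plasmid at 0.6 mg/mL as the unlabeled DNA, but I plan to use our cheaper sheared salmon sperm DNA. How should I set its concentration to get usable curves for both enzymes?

What is the unlabeled DNA doing here? It meets Cas9 only in the stop solution, after the timed incubation. It could trap any surviving enzyme, but its main job is to carry a small amount of labeled DNA through ethanol precipitation.

Could salmon DNA affect the two enzymes differently? In a live reaction it could, because a PAM-relaxed variant samples many more sites in bulk DNA than wild type does. For that to matter here, cleavage would have to continue after quenching. Equal-volume mixing gives 50/2 = 25 mM EDTA against 10/2 = 5 mM magnesium, plus 1/2 = 0.5% SDS. The excess EDTA sequesters the essential metal, SDS denatures the protein, and proteinase K digests it. I see no reason for stopping to depend on PAM density.

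What about Cas9 already bound to the target and about to cut? Competitor DNA would not promptly displace it from a stable R-loop, whether that competitor were plasmid or salmon DNA. Any brief stopping delay is therefore unchanged by the substitution. Retention of cleaved products by Cas9 is also irrelevant after digestion and denaturation.

Could the cheaper DNA bring in nucleases or interfering sequences? The same stop solution suppresses contaminating nucleases, the carrier has no radiolabel, and chance base pairing should not survive a denaturing gel.

Is the same mass enough for recovery? Taking 0.6 mg/mL as the concentration in the stop solution, each sample receives 0.6 µg/µL × 10 µL = 6 µg. That is ample carrier, and sheared DNA coprecipitates well. The mass loaded on the gel also stays the same, and measuring the cleaved fraction within each lane cancels differences in overall pellet recovery.

I would replace the plasmid weight for weight, using sheared salmon sperm DNA at 0.6 mg/mL in the stop solution for both enzymes. I am confident that the curves will be as usable as those obtained with plasmid, with no separate titration needed.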